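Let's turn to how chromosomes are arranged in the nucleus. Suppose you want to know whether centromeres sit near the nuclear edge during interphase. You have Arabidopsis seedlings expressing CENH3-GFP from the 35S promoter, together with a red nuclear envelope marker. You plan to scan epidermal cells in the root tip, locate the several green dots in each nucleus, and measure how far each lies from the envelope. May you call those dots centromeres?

You may, and it is worth seeing why, because this plant can make a convincing green dot unaided. It typically does so, once per cell, in male meiocytes, tetrads and young microspores. That dot is gone at the mid-uninucleate stage, and shortly afterward CENH3-GFP under the WOX2 promoter gives a serviceable, slightly low chromosome count. Different groups get different results, so if you ever work on anthers, test the timing yourself by imaging plants with and without the reporter in exactly the same way.

Now ask which cells are on our slide. They are root epidermal cells. A root tip has no meiocytes and no microspores, and in roots the 35S-driven fusion marks centromeres well. Several dots within a nucleus are just what it should produce. We have no developmental window to hunt for.

So we proceed with the ordinary analysis. Take a stack through each nucleus, outline the envelope in red, and treat the green dots as centromeres. Then measure each one's shortest distance to the envelope, and compare those distances with random positions in the same nucleus.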